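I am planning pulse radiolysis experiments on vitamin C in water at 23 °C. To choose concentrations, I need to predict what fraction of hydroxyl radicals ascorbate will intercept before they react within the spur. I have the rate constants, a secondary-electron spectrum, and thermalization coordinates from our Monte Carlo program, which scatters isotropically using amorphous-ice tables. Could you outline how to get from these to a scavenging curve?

Your curve depends on how close electrons settle to the radicals, so the coordinates need attention first. Isotropic scattering is the right way to use ice elastic values, but they are too weak for the liquid, most seriously below 20 eV. Separations can come out several times too large, understating recombination and making ascorbate look too effective. No uniform boost works across all energies.

1. Make the main change by loading elastic mean free paths from liquid-microjet and ab initio work, along with their own differential cross sections. Then σ_el = 1/(nλ_el), with n = 33.4 nm⁻³.
2. Pick polar angles from the inverted cumulative distribution of (dσ/dΩ)sin θ at each energy, with uniform azimuths. Lacking angular information, use liquid momentum-transfer values isotropically and accept some loss of accuracy.
3. Test the sampler. Between 1 and 100 eV, σ_el(1 − ⟨cos θ⟩) should equal the liquid momentum-transfer cross section, around a tenth to a third of σ_el.
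4. Retain the ice vibrational data. Extrapolating downward, have these peak near 1 ev and fall while the elastic values keep climbing. Try alternatives for both, remembering that classical paths are questionable under 0.1–0.2 eV.
5. Validate the distances yourself, because this approach has not worked equally well in every lab. Use photoinjection under 2.5 eV and the radiolysis root-mean-square separation of about 7–8 nm, first at 8–14 eV and then with your spectrum. Gaussian spur widths need multiplying by √3. Continuous-slowing-down ranges provide a rough check beyond a few hundred eV.
6. Should distances stay long at 5–15 eV, add local capture, beginning with gas-phase dissociative attachment divided by seven, plus autodetachment. That strength was fitted to these same benchmarks, so agreement does not prove the mechanism.
7. Feed the new coordinates into your kinetics at each concentration, and report the intercepted fraction with capture on and off.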